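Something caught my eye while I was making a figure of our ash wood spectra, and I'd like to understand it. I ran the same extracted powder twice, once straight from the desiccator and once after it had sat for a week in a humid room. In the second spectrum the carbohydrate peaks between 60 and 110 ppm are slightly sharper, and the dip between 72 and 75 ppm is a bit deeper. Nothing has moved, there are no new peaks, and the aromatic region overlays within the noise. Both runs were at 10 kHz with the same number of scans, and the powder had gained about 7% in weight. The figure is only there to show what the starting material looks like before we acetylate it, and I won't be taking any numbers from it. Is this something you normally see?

Yes, that's the normal effect of moisture on wood. Water enters the hemicelluloses and the accessible surfaces of the cellulose fibrils, letting the chains relax into a narrower range of conformations. Each carbon then has a smaller spread of chemical shifts, so the peaks sharpen and the dip between 72 and 75 ppm deepens. Lignin takes up less water, and its linewidths come largely from its varied chemical structure, so the aromatic region barely changes. A 7% weight gain is quite ordinary for a week in humid air.

Either spectrum is fine for your figure. If it will sit beside the acetylated product, use the one whose conditioning matches, probably the dry one, and mention that in the caption. Do dry the humid powder again before acetylating, since the water will consume acetic anhydride.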